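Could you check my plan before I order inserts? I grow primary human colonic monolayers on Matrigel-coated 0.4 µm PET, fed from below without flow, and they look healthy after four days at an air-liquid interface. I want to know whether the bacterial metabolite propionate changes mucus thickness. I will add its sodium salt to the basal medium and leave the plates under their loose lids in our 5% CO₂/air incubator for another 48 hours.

Order the same inserts you already use. Monolayers on this support tend to break down when the air-exposed surface becomes anaerobic, especially with bacteria added. That calls for 8 µm PET with a thin, anchored, dried collagen I film beneath the Matrigel, since large pores alone also fail. Your loose lids keep the apical surface in air, where the standard membrane works well. Run propionate and vehicle wells from the same donor, matching pH and sodium, and measure mucus at the center and edge of each insert.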